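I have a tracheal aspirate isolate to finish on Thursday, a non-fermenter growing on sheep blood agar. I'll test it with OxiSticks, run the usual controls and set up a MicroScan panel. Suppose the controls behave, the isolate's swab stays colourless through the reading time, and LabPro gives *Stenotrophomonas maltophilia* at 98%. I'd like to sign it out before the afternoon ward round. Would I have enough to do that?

I should enter the oxidase as negative, exactly as read, and accept the identification. The trouble with this species comes when a positive reading goes into the biotype code and produces the name of a different non-fermenter. That is when I would test fresh growth with two oxidase products.

A colourless swab means that there is no positive entry to send the code astray, and an *S. maltophilia* isolate that already reads negative needs no second product. I'll record the reading and sign out the report before the round.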